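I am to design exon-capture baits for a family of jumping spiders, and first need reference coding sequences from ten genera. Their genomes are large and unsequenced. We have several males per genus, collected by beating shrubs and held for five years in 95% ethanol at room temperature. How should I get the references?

My instinct is to exclude a whole class of molecule because of what the samples have been through. But a condition that wrecks most things can spare the particular piece an assay reads. I remember that the detergent Empigen strips loose proteins from RNA, yet the exon junction complex, clamped around the strand, holds on and can still be pulled down.

I have no clamp to invoke. My harsh condition is warm storage, and dehydration probably slows the damage. Still, an assembler needs only overlapping pieces of transcript. Dismissing them would cost me a field season, or leave me designing baits from broken genomic contigs.

Spiders kept like these can deliver around 90% of BUSCO benchmark genes and thousands of shared single-copy genes, so RNA comes first. I'll save a voucher per genus, blot three spare males, and powder each over liquid nitrogen. Each gets 900 µl TRIzol and 8 µl glycogen. I'll sequence amplified cDNA from the best extracts and screen out prey and microbial transcripts before choosing baits.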